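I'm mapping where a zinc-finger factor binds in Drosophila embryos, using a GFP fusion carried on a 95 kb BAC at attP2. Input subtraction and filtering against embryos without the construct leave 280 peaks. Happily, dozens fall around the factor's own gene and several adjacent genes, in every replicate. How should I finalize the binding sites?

Start by excluding all peaks within the BAC's native 95 kb. Transgene reads map there, probably inflating background that subtraction leaves behind. Your control lacks those copies and every replicate has them, so neither check validates the cluster.

Learn the motif from peaks elsewhere. Reinstate an excluded peak only with independent support, such as a strong match near a distinct summit, provided random windows of equal size in that interval rarely match. Report the coordinates and list the others as unresolved, even at the factor's own gene. Some may still be real.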